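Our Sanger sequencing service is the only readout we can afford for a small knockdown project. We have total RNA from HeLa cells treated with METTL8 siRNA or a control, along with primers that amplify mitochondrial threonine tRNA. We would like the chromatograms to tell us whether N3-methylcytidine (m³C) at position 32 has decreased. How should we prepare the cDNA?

Use ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, then 16 hours at 35 °C. Compare T peaks at C32 between samples, confirming that AlkB demethylation shrinks them. HIV-1 RT looks attractive because it is error-prone, but general fidelity does not predict behavior at m³C. Although derived from M-MuLV, ProtoScript II tends to stop less there and miscopy slightly more. That ranking rests on one sequence context and possibly magnesium-limited HIV reactions, so check it on synthetic m³C RNA.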